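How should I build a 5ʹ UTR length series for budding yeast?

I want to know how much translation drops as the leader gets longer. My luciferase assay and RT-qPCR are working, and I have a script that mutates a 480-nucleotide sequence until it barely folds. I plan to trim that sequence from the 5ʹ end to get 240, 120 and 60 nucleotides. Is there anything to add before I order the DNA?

Change the script first. Selecting against pairing can enrich short C-rich motifs that repress yeast initiation. Longer leaders then carry more copies, and their repression looks like a cost of length. Trimming the cap end may also change ribosome recruitment.

Exclude known repressive motifs and upstream start codons everywhere, including junctions. Without a motif list, forbid adjacent cytosines, an untested shortcut that removes both implicated motifs. Fix the first 45 or so nucleotides and the start codon context, and vary length between them.

Now evolve the longest leader for low pairing and diverse short subsequences, using a partition function over the whole mRNA. Recheck each shorter version, and tabulate composition, motifs and A-rich tracts, which mildly enhance translation. Add an independent design at one length and a cap-distal hairpin control to test scanning dependence.

Confirm transcript starts and divide luciferase by mRNA. Expect to lose about half across your range, although that benchmark rests on one reporter. If you see a much steeper fall, a plateau or a rebound, search the added segments for motifs and redesign them at constant length.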